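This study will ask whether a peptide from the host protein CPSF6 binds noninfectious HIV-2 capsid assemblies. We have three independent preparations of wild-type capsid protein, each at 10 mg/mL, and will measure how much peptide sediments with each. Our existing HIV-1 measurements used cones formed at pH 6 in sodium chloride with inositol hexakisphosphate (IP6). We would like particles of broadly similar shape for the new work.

**Buffer choice.** We will assemble in 1 M potassium glutamate, which should act within minutes. Carrying over our HIV-1 buffer risks an empty pellet that could be misread as absent binding, because HIV-2 capsid protein generally remains soluble in NaCl, even at 3 M with IP6. Acetate is not a dependable alternative. We will work at pH 7.0 to obtain cones and tubes, as pH 6 would chiefly produce spheres.

**Local verification.** Support for these conditions is limited and inconsistent across groups. Each preparation will therefore also be tested in NaCl at matching pH before any binding is interpreted.

**Procedure.**
1. Each tube will receive 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES, 2 µL of 50 mM IP6 and 1 µL of water, with all stocks adjusted to pH 7.0.
2. We will start the reaction with 52 µL of protein, for 200 µM final, and allow one hour at 37 °C, extending to several hours if necessary.
3. Absorbance at 350 nm will be tracked against buffer alone. If rates are too fast to compare, separate reactions will use about 0.7 M glutamate.
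4. Before centrifugation, 3.5 µL will be adsorbed to a grid for 90 seconds, with 2% uranyl acetate as both wash and stain.
5. The remainder will be incubated with peptide and centrifuged for ten minutes at 16,000 × g at room temperature. Pellets will be washed in complete assembly buffer and run on a gel beside total and supernatant fractions. Peptide without capsid protein will define the background.

**Acceptance rules.** Binding will be scored only where microscopy shows ordered particles, since aggregates sediment too. We will categorize at least 50 particles over several grid areas and disregard small differences, which patchy deposition can cause. If cones are scarce, we will use a more concentrated stock to approach 500 µM protein while keeping pH 7.0.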